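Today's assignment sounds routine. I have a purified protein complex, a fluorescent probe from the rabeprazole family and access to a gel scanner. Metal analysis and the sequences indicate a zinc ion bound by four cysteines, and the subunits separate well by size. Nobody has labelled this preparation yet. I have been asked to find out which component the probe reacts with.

A fluorescent band is the end of a chain of events. The probe apparently activates at zinc and forms a disulfide with a ligand. The site can then lose its metal, and liberated ligands or other thiols can displace the label or carry it elsewhere. If I label first and block later, I may simply photograph its last stop.

That argues for N-ethylmaleimide (NEM) beforehand and throughout. It alkylates free cysteines, leaving most zinc-bound ones available to the probe.

Working at room temperature in pH 7.5 Tris-saline that lacks reductants and chelators, I'll combine equal volumes of 0.2 mg/mL protein and fresh 40 mM NEM. Ten minutes later comes a third volume containing 3 µM probe, and only 2.5 minutes after that comes non-reducing sample buffer.

I can't predict the gain, as the evidence is slight. Lanes at 0, 1, 10 and 50 mM NEM will show how little I need for clean labelling, and a reduced lane should go blank. This approach would miss a free-cysteine target or a readily alkylated zinc site.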